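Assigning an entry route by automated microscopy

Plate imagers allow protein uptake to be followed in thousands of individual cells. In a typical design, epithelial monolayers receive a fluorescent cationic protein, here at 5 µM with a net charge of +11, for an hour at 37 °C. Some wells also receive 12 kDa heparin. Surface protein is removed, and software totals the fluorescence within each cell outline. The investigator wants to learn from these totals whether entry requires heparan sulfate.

It is tempting to assume that only free protein enters, so that heparin must dim the cells. Yet when protein outnumbers the sites on long chains, heparin can assemble it into micrometre-sized aggregates and raise uptake severalfold, probably through endocytosis. Surface stripping leaves this internal material untouched.

First, calculate R, the molar ratio of protein to chains. Chain concentration in µM is µg/mL divided by kDa, so 3 µg/mL gives 0.25 µM and an R of 20.

Second, obtain n, the number of proteins bound per chain, by calorimetry or roughly from charge. This heparin carries about 55 negative charges, making n about 55/11, or five.

Third, and most important, lay out doses on both sides of R = n before deciding on replication. Here the balance falls at 12 µg/mL, so 0, 1.5, 3, 6, 12, 36 and 100 µg/mL would serve. Competition controls begin at R = n/3, or 36 µg/mL. With R near or above n, either direction is possible, and laboratories differ for reasons that remain unknown.

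Fourth, perform dynamic light scattering on the protein alone and with low and high heparin doses. Microscopists often spin or filter solutions to remove bright specks, but this would discard the aggregates. Do so only to test their contribution.

Fifth, repeat any enhancing dose at 4 °C. Endocytosis stops, while direct translocation continues and appears to need anchored heparan sulfate, so heparin should now inhibit. Use chilled protein-only wells as the reference, because cooling alone may halve uptake.

Sixth, substitute a fragment of about 20 sugar residues.

An increase that accompanies particles, reverses in the cold and is lost with short chains can be assigned to aggregate endocytosis. It shows neither better cytosolic delivery nor independence from heparan sulfate, which is tested with heparinases or deficient cells. The mechanism rests on limited evidence, and labels, serum and concentration may move the thresholds, so titrate under the actual imaging conditions. Proteins that do not cluster may show competition alone.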